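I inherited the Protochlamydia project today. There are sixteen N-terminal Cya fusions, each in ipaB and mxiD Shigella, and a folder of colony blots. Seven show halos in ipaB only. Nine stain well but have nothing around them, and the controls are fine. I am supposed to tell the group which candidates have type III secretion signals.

I cannot call those nine yet, because secreted fusions often leave no halo. All nine need exponential liquid cultures in both strains, then Cya blots of pellets and 25-fold concentrated supernatants. Each needs cAMP receptor protein confined to pellets and IpaD released by ipaB.

A trace from a hugely expressed fusion won't count. I'll calculate (S/c)/(S/c + P) from unsaturated supernatant (S) and pellet (P) bands, where c is the supernatant-to-pellet ratio of culture volumes loaded. Lacking a validated cutoff, I'll look for a clear, ipaB-only share against known secreted and nonsecreted fusions.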